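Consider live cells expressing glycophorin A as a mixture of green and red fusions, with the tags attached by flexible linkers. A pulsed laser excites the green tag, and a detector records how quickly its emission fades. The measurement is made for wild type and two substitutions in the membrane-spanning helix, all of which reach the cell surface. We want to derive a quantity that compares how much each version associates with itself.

An excited donor on variant v decays at rate a(v), so alone its lifetime is τD(v) = 1/a(v). An acceptor adds a transfer rate k, giving τDA(v) = 1/[a(v) + k]. Therefore E = k/[a(v) + k] = 1 − τDA(v)/τD(v). For mixtures, use amplitude-weighted lifetimes.

Substituting the wild-type baseline instead yields 1 − (1 − E)τD(v)/τD(WT). A baseline one-tenth longer thus erases about 9% FRET.

Shifts that large can accompany distant mutations despite normal localization, though their frequency is unknown. Hence, measure every variant without acceptor in each session, and use that lifetime as its denominator.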